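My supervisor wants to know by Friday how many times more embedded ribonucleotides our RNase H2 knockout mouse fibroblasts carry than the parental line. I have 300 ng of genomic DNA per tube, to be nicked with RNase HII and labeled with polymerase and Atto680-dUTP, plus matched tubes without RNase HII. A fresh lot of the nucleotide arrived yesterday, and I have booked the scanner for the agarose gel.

Spin every stopped reaction through a P30 gel-filtration column before it goes on the gel. That is my rule for this lot, because some Atto680-dUTP batches hold fluorescent contaminants that land on the genomic band, however far away the free nucleotide runs. With CF680R-dUTP I would expect them routinely. They exaggerate incorporation, and a standard curve cannot fix that. I'll check no-polymerase and no-DNA tubes containing the usual dye, spun and unspun, and repurify if the spun ones still glow. Only unspun blanks that are negligible beside my weakest sample would justify skipping columns.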